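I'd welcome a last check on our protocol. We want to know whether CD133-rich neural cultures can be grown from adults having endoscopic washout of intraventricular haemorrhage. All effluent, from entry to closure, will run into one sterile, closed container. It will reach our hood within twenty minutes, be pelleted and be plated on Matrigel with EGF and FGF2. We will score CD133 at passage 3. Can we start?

Most reviewers would ask about cells deteriorating in transit, but twenty minutes leaves little room for that.

I would hold off because of the single container, which blends a cavity's resident fluid with everything later used to flush it. Cells released over days probably collect in the resident fluid and drain out with it. Further flushing may then contribute a larger share of unwanted cells, and centrifugation will pellet those too.

In preterm infants with severe haemorrhage, irrigation fluid gives cultures that are roughly 25% CD133-positive at passage 3, whereas the initial cerebrospinal fluid gives roughly 65%. Adults lack the large germinal zone of those infants, so neither fraction may work, and I can only suspect the same ordering. But if adults do shed a few such cells, blending could obscure them, and you would report that adults are unsuitable without having tried the most promising sample.

Change that step before you enrol anyone. Have the surgeon draw the undiluted bloody fluid into a 50 mL syringe, using minimal suction, before irrigation begins. Spin it alone at 370 × g for 10 minutes and make it your primary culture. Grow the lavage in separate vessels, and compare the two from each patient at passage 3, adding SOX2 and nestin to check identity. That should show whether the first draw is also the better source in adults.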